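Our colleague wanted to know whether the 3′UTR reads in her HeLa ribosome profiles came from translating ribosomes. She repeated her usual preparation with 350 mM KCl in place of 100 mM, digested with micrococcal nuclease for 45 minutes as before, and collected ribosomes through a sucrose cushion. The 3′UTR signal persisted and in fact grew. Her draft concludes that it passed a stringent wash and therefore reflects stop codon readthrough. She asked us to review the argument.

The conclusion does not follow, because raising the salt altered the digestion. An increase is what one should expect from fragments that are salt-tolerant yet more easily destroyed by nuclease than coding footprints. Slower cutting at 350 mM is a plausible, unconfirmed explanation. Post-termination ribosomes or RNA held on ribosome surfaces could produce this signal without any translation.

She should make a single lysate, adjust portions to each KCl concentration, and run an enzyme series on both. She should then plot the 3′UTR fraction of mRNA reads against the extent of digestion, judged from gradient traces, footprint sizes and the 18S rRNA share. We expect it to drop as digestion advances. If the two curves coincide, enzyme activity likely explains her increase. This control also matters because laboratories disagree about the effect.

To assess readthrough, she should inspect the next in-frame stop codons. Short fragments whose density tapers on past those stops would count against it. Meanwhile, the phrase "stringent wash" should come out of the draft.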